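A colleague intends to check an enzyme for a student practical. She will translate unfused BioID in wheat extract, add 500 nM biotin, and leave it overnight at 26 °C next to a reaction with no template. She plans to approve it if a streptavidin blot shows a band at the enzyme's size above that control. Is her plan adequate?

Her plan is sound. Judging an enzyme by its own band goes wrong with unfused AirID from wheat extract or E. coli, where active preparations look blank and an acceptor substrate is needed. She is using cell-free BioID, which does biotinylate itself during this overnight incubation. She should load equal volumes and compare the two lanes at BioID's position. A band exceeding the no-template control demonstrates activity, although it says nothing about partner specificity. If she sees that band, she should approve the enzyme for the practical.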